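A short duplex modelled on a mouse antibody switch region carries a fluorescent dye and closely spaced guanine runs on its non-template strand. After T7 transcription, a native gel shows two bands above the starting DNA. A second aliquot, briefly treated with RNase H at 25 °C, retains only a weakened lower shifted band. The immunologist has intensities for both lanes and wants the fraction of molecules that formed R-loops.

Each DNA molecule carries one dye, so under direct excitation a band's share of the lane estimates its share of molecules.

Let F be the faster shifted fraction, expected to be R-loops with a G-quadruplex (G4) in the displaced DNA. Let S be the slower fraction, R-loops with a DNA:RNA hybrid G4. The desired total is F + S.

Mild digestion typically clears S but leaves a proportion r of F. The signal lost is therefore (F + S) − rF, which is too low by rF. Because r rises as G4 loops shorten and falls with harsher digestion, no fixed correction works.

Hence, use the untreated lane alone: **R-loop % = 100 × (F + S)**. Report r separately as resistance.

This assumes both bands are R-loops. Substituting ITP plus GMP for GTP should eliminate both, and 7-deaza-GTP plus GMP only S. Both should run well above untranscribed DNA prefolded into a G4. If these indirect tests conflict, look for labelled RNA in the survivor.

Resistance is not found consistently across laboratories, so measure r over time at 25 and 37 °C.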